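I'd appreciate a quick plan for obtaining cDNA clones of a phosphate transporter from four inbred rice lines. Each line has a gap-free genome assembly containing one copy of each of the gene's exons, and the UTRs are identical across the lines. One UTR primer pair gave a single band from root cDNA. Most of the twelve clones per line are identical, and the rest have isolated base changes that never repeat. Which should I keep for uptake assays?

Keep a majority clone from each line. Clone counts can mislead when duplicated first exons produce transcripts with different 5′ UTRs, which a forward primer may amplify unequally. Your assemblies show a single copy of every exon, with conserved UTRs, so there is no competing copy for the primer to favour. Your one primer pair is sufficient.

The scattered changes are most likely reverse transcription or PCR errors. Choose an insert that matches the exons in its line's assembly, move it into your assay vector, verify the construct and proceed with the uptake measurements.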